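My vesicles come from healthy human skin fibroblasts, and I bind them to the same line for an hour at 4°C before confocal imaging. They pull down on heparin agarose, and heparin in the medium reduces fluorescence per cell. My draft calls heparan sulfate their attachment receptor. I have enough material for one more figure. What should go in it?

Calling it the receptor now could get its role backwards. Heparin binds more promiscuously than heparan sulfate and may aggregate vesicles. In your pairing, the native chains may impede attachment, and clearing them from either side could increase it about 2- to 2.5-fold.

Make the figure a digestion experiment that can capture that increase. Set the confocal gain on an enzyme-treated pilot, with linear detection spanning 0.1 to 5 times control.

For the cell arm, apply heparinases I and III at 1.2 and 0.6 milliunits/mL for one hour at 37°C. For the vesicle arm, halve the concentrations and incubate overnight at room temperature. Give both arms mock and chondroitinase ABC controls. Repurify all vesicles by size exclusion, confirm unchanged size and brightness, and add 5 × 10^10/mL.

Document removal with immunostaining for cells and ELISA for vesicles, and include an established heparan sulfate-dependent ligand. Plot the geometric mean of paired treated/mock fluorescence per nucleus, testing the log ratios against zero.

Support for a barrier is narrow and other labs report mixed outcomes, so see which way your binding moves before rewriting.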